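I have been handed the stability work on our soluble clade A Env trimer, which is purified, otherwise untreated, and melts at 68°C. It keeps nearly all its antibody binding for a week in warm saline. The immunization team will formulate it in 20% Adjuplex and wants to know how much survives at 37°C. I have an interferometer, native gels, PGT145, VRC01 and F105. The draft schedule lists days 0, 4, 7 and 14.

My instinct is to shave a little off the saline figure, but Adjuplex is carbomer-lecithin, which can erase detectable binding within three days despite that melting temperature. Saponin complexes would leave about half after a week. The draft could give me nothing but blanks after day zero.

I will pilot 0, 2, 6, 12, 24, 48 and 72 hours, reading late samples at the lowest practical dilution against adjuvant-only background. I should expect apex binding (PGT145) and CD4-binding-site binding (VRC01) to disappear together, so their ratio would hide the loss. Each gets its own retention, 100 × response at time t / untreated starting response, within the linear range. I will report F105 directly and run native gels, because trimer can vanish without open forms appearing.

If decay is too fast, I will change adjuvant or test glutaraldehyde-fixed trimer beside unfixed. Retained binding by fixed protein would also argue against assay interference. The evidence covers few trimers, so my pilot must settle our rate, and fast decay would not prove vaccine failure.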